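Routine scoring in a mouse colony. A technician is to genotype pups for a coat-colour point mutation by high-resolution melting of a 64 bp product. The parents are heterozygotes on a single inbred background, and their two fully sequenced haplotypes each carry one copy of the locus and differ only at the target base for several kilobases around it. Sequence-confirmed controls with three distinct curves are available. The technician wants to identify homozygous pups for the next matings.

Before scoring a short amplicon, ask whether the chromosomes could differ where the primers bind. An individual heterozygous both at the target and beneath a primer can give a distorted curve, even when the extra variant is at the 5' end. The effect is known in pummelo and deserves a check in other variable populations. It probably reflects poorer amplification of the mismatched allele, although an additional copy of the locus has not been excluded.

In this colony, the parental sequences answer the question. Both haplotypes are identical under both primers, and each has a single copy of the locus. Neither proposed cause is present, so the standard procedure is appropriate.

First, extract all samples by the same method and dilute them to similar concentrations, since differences in salt and template can shift curves. Include wild-type, heterozygous and homozygous mutant controls on the plate, together with a water blank.

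Next, amplify in the presence of a saturating dye. Denature and cool the products so that heteroduplexes can form, then collect the melt. Check that the blank is clean, and mark poorly amplified wells for repetition.

Normalise the fluorescence on either side of the transition and view the derivative plot too. The homozygotes are distinguished mainly by melting temperature. Heterozygotes have a broader profile with an early component from the heteroduplexes. Call each pup by the control that its curve follows.

An occasional well may look strange through evaporation or a loading error. Repeat that DNA next to the three controls. When the repeat is normal, use it and leave the assay as it is.

There is no need here to move primers or develop alternative markers. Record the three genotype classes as read, and select the homozygous pups for breeding.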